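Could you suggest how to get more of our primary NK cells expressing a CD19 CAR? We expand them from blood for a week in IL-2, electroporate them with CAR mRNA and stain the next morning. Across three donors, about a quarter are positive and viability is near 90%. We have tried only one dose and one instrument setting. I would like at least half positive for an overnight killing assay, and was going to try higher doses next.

Your dose series is the right next step. Poor CAR expression in NK cells sometimes calls for changing the medium instead. That applies when a lentiviral vector, such as one with the baboon envelope BaEV, must bind receptors on the cells. Ordinary medium is too thin for efficient transduction, and bringing it to about 3 centipoise with methylcellulose can help severalfold. Your mRNA enters through a membrane opened by an electrical pulse, so there is no viral entry step to assist.

1. Check that the mRNA is intact, and wash the cells into the recommended electroporation buffer.
2. Test your present dose alongside twice and four times that amount, holding cell number and volume constant.
3. Compare a few pulse settings at the best dose. Include a pulse without RNA and a GFP mRNA control.
4. Return the cells promptly to their usual warm medium with IL-2.
5. Count viable CAR-positive cells at the hour you intend to start the killing assay.

Choose the gentlest condition that reaches your target, and confirm it in the other donors.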